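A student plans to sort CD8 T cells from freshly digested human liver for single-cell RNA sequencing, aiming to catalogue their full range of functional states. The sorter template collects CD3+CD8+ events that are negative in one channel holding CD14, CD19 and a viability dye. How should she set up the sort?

Move CD14 to a separate detector and collect CD8 singlets whether or not they carry it.

**1. What would the template miss?**
It rejects genuine liver CD8 T cells bearing CD14, which are strong cytokine producers. Sequencing cannot recover cells sent to waste.

**2. How many would be lost?**
That varies between donors, and labs report different frequencies, so she should measure the fraction in a few of her own digests.

**3. How does she keep monocytes out?**
She gates live, lymphocyte-sized CD3+CD8+ events, applies strict singlet gates, and sorts those cells with the CD14-positive ones included.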